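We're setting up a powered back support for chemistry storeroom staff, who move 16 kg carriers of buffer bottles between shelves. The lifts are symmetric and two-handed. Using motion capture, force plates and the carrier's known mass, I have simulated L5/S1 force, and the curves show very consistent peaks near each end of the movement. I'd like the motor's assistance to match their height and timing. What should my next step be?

Measure hand forces with six-axis handle sensors, and recompute those peaks before programming the motor. Shelves give up and accept weight gradually, which mass-based estimates miss. Peaks in handling's first and final quarters therefore tend to sit too near pickup or placement and overshoot by as much as 25% or so, however consistent they look.

Meanwhile, flag trials whose greatest vertical pelvis residual, the simulation's balancing force, exceeds 5% of peak net external force. Averaging can mask this. Labs disagree about the effect, so confirm it by overlaying both sets of curves.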